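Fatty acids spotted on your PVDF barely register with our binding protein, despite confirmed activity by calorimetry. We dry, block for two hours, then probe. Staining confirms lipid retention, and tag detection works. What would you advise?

First, try dropping the separate block, which can leave fatty acid spots faint, possibly because blocker covers them. Put the dried PVDF straight into fresh blocking buffer containing 1 to 5 µg/mL protein for 1.5 hours, so it can compete for the lipid. This may not help every protein, so image it beside a pre-blocked strip probed equally long, with solvent and tag controls.

If that fails, your protein may not reach the part of the fatty acid it recognises. Many fatty acid binding proteins enclose the acyl chain in a deep pocket, and on PVDF that chain is adsorbed to the membrane. Calorimetry presents free ligand, so the two results are compatible. I would then move to a solution assay.

- For comparing fatty acids, try fluorescent probe displacement. Start with about 1 µM protein and a few micromolar ANS, confirm that the protein increases fluorescence, then titrate in fatty acid. Keep ethanol below 1% and include protein-free blanks.
- If you need a surface format, capture a fatty acid biotinylated at its tail through a long spacer on streptavidin. Check that free fatty acid competes, since the tether can obstruct binding.
- For one more overlay, check your blocker. Albumin binds fatty acids, while milk and ordinary BSA carry lipids that can occupy your protein. Compare your current blocker with a protein-free one, probe overnight at 4°C, and wash briefly without detergent.

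To separate the remaining explanations, repeat one calorimetry run in your probing buffer, blocker included. Lost binding points to buffer interference. If binding persists, poor access or dissociation during washing is more likely, and I would stop optimising the membrane.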